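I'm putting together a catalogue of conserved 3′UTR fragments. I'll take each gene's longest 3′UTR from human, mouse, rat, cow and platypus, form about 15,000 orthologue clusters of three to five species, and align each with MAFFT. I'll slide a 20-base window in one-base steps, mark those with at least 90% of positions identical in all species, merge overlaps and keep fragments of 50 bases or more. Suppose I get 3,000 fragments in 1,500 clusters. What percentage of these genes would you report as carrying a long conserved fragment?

Let's settle what we are counting. Each cluster represents one gene, and a gene counts once however many fragments it carries. Our numerator is therefore 1,500, with the 3,000 fragments telling us that positive genes average two each.

Could chance similarity supply many of those? UTRs are often AU-rich, and we are scanning millions of windows. Suppose, generously, that unconstrained aligned columns are identical across a three-species cluster half the time, allowing for shared ancestry and biased composition. A window with at least 18 of 20 matches then turns up about twice in ten thousand tries. But we need overlapping windows covering 50 bases, which takes something like 45 matches in 50, with a rough probability of two in a billion. Across roughly 15 million positions, we expect less than one such fragment. Slowly mutating regions and simple repeats will add some, but we would need 150 false clusters to move the answer by even one percentage point. Chance is unlikely to come close, especially as long repeats tend to change length quickly.

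We should also consider that the clusters face different tests. Matching across human, mouse and rat is easier than matching across all five species, including platypus. That can appreciably affect which genes pass, so we shouldn't describe every hit as conserved across all mammals. It doesn't alter the proportion meeting our stated definition, and a breakdown by species set will make it transparent.

So we report 10%: "Of approximately 15,000 orthologue clusters, 1,500 (about 10%) contained at least one conserved 3′UTR fragment of 50 bases or more, giving 3,000 fragments in total." Alongside that, we state that conservation means at least 90% identity in 20-base windows across the three to five species represented in each cluster.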